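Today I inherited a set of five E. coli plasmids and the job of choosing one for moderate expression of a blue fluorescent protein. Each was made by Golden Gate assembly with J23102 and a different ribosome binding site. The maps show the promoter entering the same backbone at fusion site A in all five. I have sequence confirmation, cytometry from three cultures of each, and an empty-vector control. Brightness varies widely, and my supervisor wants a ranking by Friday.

Can I credit these differences to the ribosome binding sites? With a promoter this short, I first need to know what precedes it. RNA polymerase reaches upstream of the -35 box, so constructs with different assembly scars there can differ around tenfold before translation even enters the picture. Had these come from different assembly positions, my ranking could have been partly a ranking of junctions.

All five, however, have site A and the same backbone ahead of the same promoter. Whatever that DNA does to J23102, it does throughout the set. It cannot account for the spread, and I have no reason to insulate anything.

The standard analysis will do. I will gate every sample alike, take each culture's geometric mean fluorescence, and subtract the empty-vector value. Next I will average the three cultures per plasmid, show their scatter, and rank the averages. I will recommend the plasmid closest to the level we want, noting that the ranking describes these ribosome binding sites with this coding sequence in this construct.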